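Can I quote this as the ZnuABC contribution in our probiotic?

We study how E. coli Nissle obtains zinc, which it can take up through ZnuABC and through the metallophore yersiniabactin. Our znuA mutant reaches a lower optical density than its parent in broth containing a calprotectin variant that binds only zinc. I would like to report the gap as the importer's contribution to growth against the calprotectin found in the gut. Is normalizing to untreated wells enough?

You need to repeat the assay with wild-type calprotectin first. Your variant leaves manganese and iron available, and they may obstruct zinc uptake through a broad-spectrum metallophore. That could make ZnuABC look more important than it is against native protein. This explanation is inferred from staphylococci, so whether it applies to Nissle needs measuring.

Hold background metals constant across a dose series. From blank-corrected densities, calculate R = treated/untreated for each strain, and quote 1 − R(mutant)/R(parent) at each wild-type dose. Present your existing result separately, as growth in a different metal environment.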